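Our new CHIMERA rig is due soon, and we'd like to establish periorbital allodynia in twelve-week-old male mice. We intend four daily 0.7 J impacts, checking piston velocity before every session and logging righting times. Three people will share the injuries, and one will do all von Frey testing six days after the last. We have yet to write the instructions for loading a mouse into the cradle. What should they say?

People tend to fret about energy drifting on a new machine, but your velocity checks will catch that.

You have controlled how much is delivered and left open where it goes. Whenever a specific response is sensitive to location and the routine quality check isn't, operators can produce different conditions while keeping identical-looking records. Your three colleagues could each settle on a different head position and all log convincing righting delays. If some strike too far forward, the average allodynia will shrink, and you may blame noisy filament testing.

Write the instructions around bregma. Impacts there lower periorbital thresholds clearly, whereas identical ones about 5 mm nearer the nose leave them around sham levels. Loss of consciousness is similar at both, so energy, count and righting together can't certify the model. We don't know why, and the data are too few to give you a safe margin.

Have everyone center the midline over the piston at bregma, using the same external landmarks and a marked cradle. Ink the piston and record the contact point for each operator. Then pilot bregma against sham, including any alternative position at the same energy, and size the main experiment from the chosen site. If righting is ever delayed while thresholds stay unchanged, inspect placement before turning up the pressure.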